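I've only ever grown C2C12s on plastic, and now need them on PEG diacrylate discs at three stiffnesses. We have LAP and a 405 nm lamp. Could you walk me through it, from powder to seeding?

I'd use PEGDA of about 3.4 kDa at 5, 10 and 20% w/v, with 2 mM acrylate-PEG-RGD in each, because cells won't attach to plain PEG. Expect a few kPa up to roughly 100 kPa, but measure your own swollen gels. A cysteine-containing RGD peptide is a cheaper alternative if you let it react with the PEGDA for 30 minutes before curing.

Warm the powders to room temperature before opening. In PBS, make 30% PEGDA, 20 mM RGD and 1% LAP stocks, protect them from light and filter at 0.22 µm. For 300 µL of precursor, combine 50, 100 or 200 µL PEGDA with 30 µL RGD and 15 µL LAP, then top up with PBS.

In the hood, pipette the mix between sterile glass slides separated by 0.5 mm silicone spacers. Cure at about 10 mW/cm² for three to five minutes, keeping the lamp distance fixed. Try a spare 5% gel first, as it's the likeliest to fail. If it stays runny, double the LAP or go up to 7% PEGDA.

Lift the sheets into sterile PBS, wash three times and swell overnight. Punch them afterwards so that the diameters match, using a 10 mm punch for 24-well plates. Use untreated plates to limit growth around the discs. If the soft gels tear or float, cast them onto methacrylate-silanised coverslips instead.

Soak the discs for an hour in DMEM with 10% FBS, and harvest your cells below 70% confluence. Remove the medium and seed 5,000 to 10,000 cells/cm², roughly 4,000 to 8,000 per disc, in a 50 µL drop. Incubate for one to two hours, then gently add 1 mL medium.

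Include a plastic well and a gel without RGD. By morning, cells should be spreading on the RGD gels and rinse off the blank. If they stay round even on the stiffest gel, try fresh RGD at 4 mM. If that fails, unreacted material may be hindering attachment, so compare your usual discs with some washed for several days in sterile PBS, changed daily.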